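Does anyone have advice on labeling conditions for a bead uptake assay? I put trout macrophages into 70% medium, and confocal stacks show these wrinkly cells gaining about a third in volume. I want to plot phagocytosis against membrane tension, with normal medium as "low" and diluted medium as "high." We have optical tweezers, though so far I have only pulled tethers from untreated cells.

Label the groups by osmolarity until you have compared tether forces in the same cells before and after dilution, with an isotonic exchange as a control. Area scales as volume to the two-thirds power, so your cells need only about 20% more surface. Their wrinkles may provide that at nearly unchanged tension, however low the baseline. Neither enlargement nor altered uptake therefore establishes a "high tension" group. Published experience is mixed, and trout cells could behave differently, so let your tweezers decide. If force stays flat, try stronger dilutions while checking cell integrity.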